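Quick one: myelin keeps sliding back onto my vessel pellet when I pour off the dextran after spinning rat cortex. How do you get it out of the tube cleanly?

Take the myelin off first instead of pouring past it, then move the pellet to a clean tube.

1. Spin with the brake low or off, ideally in a swinging bucket so the myelin forms a plug well above the pellet.
2. Keep the tube upright and cold. Loosen the plug around its edge and lift it out with a spatula or a cut-off transfer pipette.
3. Aspirate the dextran from the surface downwards, leaving a little over the pellet.
4. Wipe the wall with lint-free tissue wrapped around forceps, staying clear of the pellet, then remove the remaining liquid.
5. Using a fresh tip, add about 1 ml of cold buffer directly to the pellet and transfer it without rinsing the walls. Pre-wet the tip with 1% BSA, because vessels stick to plastic.

If your pellet is firm and you prefer pouring, rotate the tube as you tip it to release the plug, and keep it upside down until you've wiped the wall. Turning it upright too soon is what lets the myelin run back.

If the plug is too soft to lift, check that the final dextran concentration is about 15 to 18%, since leftover buffer dilutes it, and try 4,400 g for 15 minutes at 4°C. A pellet that still carries myelin usually cleans up with a second dextran spin.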